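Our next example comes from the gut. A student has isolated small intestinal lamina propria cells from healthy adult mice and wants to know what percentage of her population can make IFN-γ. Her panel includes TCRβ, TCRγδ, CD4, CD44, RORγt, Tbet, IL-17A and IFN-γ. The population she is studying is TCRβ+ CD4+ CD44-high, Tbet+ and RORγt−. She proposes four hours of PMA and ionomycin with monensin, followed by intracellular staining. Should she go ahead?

Yes, she should run the standard stimulation just as she proposes.

Some of you hesitated because this tissue contains a population for which it fails. Intestinal RORγt+ γδ T cells give almost no IFN-γ with PMA and ionomycin alone. For them, we prime with IL-23 for three hours first. Even IL-12 leaves some uncounted, mostly the ones that make IL-17 and IFN-γ together.

But look at her gate. She has αβ CD4 effector cells with Tbet and no RORγt, which is the ordinary Th1 phenotype. Such cells readily make IFN-γ when PMA activates protein kinase C and ionomycin raises calcium. She has no reason to add a priming step intended for a different cell type.

So she divides each preparation between two wells of complete medium. One gets PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin at the supplier's recommended dose. The other gets only monensin. Both stay at 37°C for four hours. She washes them in cold PBS, applies the viability dye and surface antibodies, and then fixes and permeabilizes with a buffer suitable for transcription factors. Finally, she stains the cytokines, Tbet and RORγt.

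At the cytometer, she selects live single cells and draws her population gate, allowing for the fact that PMA can lower surface CD4. She divides the IFN-γ+ count by the number of cells in that gate, multiplies by one hundred and subtracts the percentage in the monensin-only well.

That gives her one value per mouse, which she reports as the frequency producing IFN-γ after PMA/ionomycin stimulation. For her cells, it is the usual measure of capacity, and she can read it in the usual way.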